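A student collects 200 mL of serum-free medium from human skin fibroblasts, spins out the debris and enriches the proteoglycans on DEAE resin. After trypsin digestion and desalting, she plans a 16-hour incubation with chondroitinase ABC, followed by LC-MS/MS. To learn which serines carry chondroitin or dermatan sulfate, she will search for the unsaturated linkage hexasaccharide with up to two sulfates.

**1. Why might she miss occupied serines?**

DEAE also concentrates the DNA and RNA dissolved in the medium. These can inhibit chondroitinase ABC so much that octasaccharides are the main remnant even after 16 hours. Her search cannot match those peptides and will give no warning.

**2. What should she change at the bench?**

She should first incubate the desalted material with benzonase for two hours at 37 °C in 50 mM Tris-HCl, pH 8.0, 2 mM MgCl2 and 1 mM CaCl2. Chondroitinase goes in only after heat inactivation and removal of the fragments by ultrafiltration. Evidence for the size of the effect is limited, so she should keep an aliquot without nuclease and compare the summed signal for each remnant length.

**3. Which masses belong in the search?**

She should allow 993.2809 + 379.1115n + 79.9568s Da on serine, with n covering zero to four extra disaccharides and s counting sulfates, plus optional sialic acid (291.0954 Da). Longer forms matter most in untreated samples, although hexasaccharides should still prevail where nucleic acid is scarce.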